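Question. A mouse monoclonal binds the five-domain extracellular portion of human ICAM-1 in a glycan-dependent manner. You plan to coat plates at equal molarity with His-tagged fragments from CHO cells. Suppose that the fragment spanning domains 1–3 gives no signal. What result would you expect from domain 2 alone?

Model answer. The question invites us to infer a part's behaviour from a larger piece containing it. That assumes an epitope is presented identically wherever the protein is cut. New boundaries might change its accessibility or its glycans, although these are only proposed explanations.

Predicting a blank for domain 2 could therefore discard the true target. On coronavirus spike, an antibody can fail on a subunit and bind strongly to a domain inside it, despite a shared expression host. For ICAM-1 this is a suspicion, so the result cannot be predicted.

To settle it, test all five domains beside the larger fragment and the whole ectodomain. Treat any positive as a lead, since an isolated domain may offer glycans that the antibody doesn't need in the whole protein. Remove each of its N-linked sites in turn, complex-type included, and repeat the knockouts that reduce binding in the complete ectodomain.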